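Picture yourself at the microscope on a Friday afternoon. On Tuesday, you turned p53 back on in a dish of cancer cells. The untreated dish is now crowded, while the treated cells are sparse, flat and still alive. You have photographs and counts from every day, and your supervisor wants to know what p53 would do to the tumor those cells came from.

You want to answer "arrest only," but the dish may have decided that for you. Cells that survive p53 on plastic can undergo apoptosis in a three-dimensional matrix, as they can in the animal. So grow colonies inside Matrigel as your main test, with flat cultures beside them. Give each inducer or vehicle, count live and dead cells in place, and stain for cleaved caspase-3. When dead fraction and caspase both climb, call it apoptosis. This lesson comes from one mouse lung model, and labs disagree, so always check both formats yourself.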